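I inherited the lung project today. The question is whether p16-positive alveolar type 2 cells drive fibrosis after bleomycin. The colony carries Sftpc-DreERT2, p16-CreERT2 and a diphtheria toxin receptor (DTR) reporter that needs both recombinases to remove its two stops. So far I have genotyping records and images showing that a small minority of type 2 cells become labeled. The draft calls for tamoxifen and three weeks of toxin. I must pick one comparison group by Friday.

My instinct is to keep p16-CreERT2 and drop Dre, since that matches a knock-in that could affect senescence. But what does each driver do alone? Cre leaves the relatively few p16-positive cells behind one stop. Dre leaves most type 2 cells behind one stop.

Stray killing should scale as population size × fraction recombined × chance of lethal leak. I have no leak measurements, so the larger population worries me most. Repeatedly killing type 2 cells can itself scar a lung. A Dre-negative control would miss that, and I would underestimate any benefit. My images cannot reassure me, since cells can be toxin-sensitive without glowing.

So I will use Sftpc-DreERT2;DTR littermates, with exactly the same bleomycin, tamoxifen and toxin. They need tamoxifen to lose the first stop and toxin to reveal any leak. I will report the unmatched p16 knock-in and Cre activity.

The evidence is slim and comes from liver. I will therefore pilot this genotype with tamoxifen and no bleomycin, with and without toxin, measuring cell death and collagen. Then I will choose the shortest effective course.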